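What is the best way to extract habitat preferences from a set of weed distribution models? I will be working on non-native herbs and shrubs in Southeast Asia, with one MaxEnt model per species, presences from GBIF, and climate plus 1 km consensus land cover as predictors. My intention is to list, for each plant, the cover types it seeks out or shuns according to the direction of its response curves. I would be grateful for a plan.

Expect mostly falling curves. For these plants, predicted suitability generally declines as influential scores increase, in forest, herbaceous and cultivated classes. The evidence is a visual reading of curves and maps, not a statistical analysis. Since scores express agreement among source maps as well as cover, your list could mistake disputed pixels for places with little of a shunned habitat.

For each species, go through the marginal curves, taking classes above 5% permutation importance first, and note whether contrasting classes fall together. Then exclude open water and make one map of the highest class score per pixel. The key step is to compare every suitability map with it, looking by eye for suitable sites where that highest score is low. This helps whether the models track classification uncertainty or the weeds really occur, or are collected, in disturbed mosaics.

You should find many suitable sites in such pixels. For each species whose suitable sites concentrate there, enter "high suitability where land cover is uncertain or mixed" in place of favoured and shunned habitats.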